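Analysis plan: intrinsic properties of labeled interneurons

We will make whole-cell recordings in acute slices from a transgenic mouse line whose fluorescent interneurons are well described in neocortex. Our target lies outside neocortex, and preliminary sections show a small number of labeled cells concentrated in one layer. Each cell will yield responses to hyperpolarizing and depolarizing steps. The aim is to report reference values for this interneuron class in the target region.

**Rationale.** Identity will be tested before any class average is reported. Low labeling density can reflect a switch in the type of cell labeled, although some sparse lines retain their usual physiology. Neocortical ranges will not serve as inclusion criteria, even if widened, because they could reject healthy cells whose properties differ severalfold.

**Anatomy.** Density and laminar position will be compared with a broad Cre reporter, and marker expression will be checked by immunostaining.

**Acquisition.** Increments will equal the intended voltage deflection divided by each cell's measured resistance. Labeled neocortical cells in the same slices will control for tissue health and technique. Cre-labeled cells in the target region will provide the principal benchmark.

**Classification.** Input resistance, time constant, rheobase, spike half-width, maximum rate, last/first interval ratio, sag and interval variability will be z-scored across all cells and clustered with Ward's linkage.

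**Decision rule.** Reporter cells that separate from the local benchmark will be reported as a distinct population, and class values will come from the Cre-labeled cells. Intermingled, marker-positive cells will be treated as a subset of the class.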